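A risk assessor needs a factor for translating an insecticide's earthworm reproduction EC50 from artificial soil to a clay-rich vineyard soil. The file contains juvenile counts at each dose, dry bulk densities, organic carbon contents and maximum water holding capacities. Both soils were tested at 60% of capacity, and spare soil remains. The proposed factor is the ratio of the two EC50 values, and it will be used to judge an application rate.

Taking that ratio now could build drought stress into the factor. Artificial soil is adequately moist at 40–60% of capacity, while fine soil at 60% may be near −1,600 hPa.

To see why, treat pores as capillaries. A wettable pore of radius r empties at suction h = 2γ/r, where γ is surface tension. Volumetric water content θ(h) is therefore the volume fraction in pores narrower than 2γ/h. Different pore sizes give different curves, so equal percentages imply unequal suctions. Juvenile counts depend on both dose and suction, so h must be fixed.

Measure θ(h) for both soils at vessel packing, with a suction table and pressure plate. Define h* as the artificial soil's suction at 55% of capacity, a matric potential of about −40 hPa (pF 1.6). It follows that:

Water to add = dry mass × [θ(h*) × water density/dry bulk density − existing gravimetric content].

Natural soil may then hold 65–80% of capacity. Repeat the tests there before forming the ratio, which can still reflect carbon and pH. Support for this target is narrow, so verify that control counts are comparable.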